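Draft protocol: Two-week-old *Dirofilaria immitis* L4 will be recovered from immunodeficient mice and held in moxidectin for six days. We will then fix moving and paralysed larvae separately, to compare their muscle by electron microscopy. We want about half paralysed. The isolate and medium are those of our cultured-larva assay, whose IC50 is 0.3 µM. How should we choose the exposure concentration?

Comments: The only potency figure available describes animals raised artificially, whereas the specimens will develop in a host. Laboratory surroundings often leave organisms easier to harm than they are in life. For example, a drug that halts *Staphylococcus aureus* in broth by blocking wall-polymer export can fail to prevent polymer build-up in serum, even at much higher doses. Nobody knows why.

Here, borrowing 0.3 µM would probably leave you with no paralysed group to section. Host-reared L4 are far less sensitive, with a moxidectin IC50 around 50–65 µM. Cultured larvae stay motile but are stunted, which may explain the gap. The figure is approximate, so find the dose before committing specimens.

1. Pilot mouse-reared larvae with vehicle and 0.3, 3, 10, 30, 60 and 100 µM.
2. Check the upper doses beforehand for precipitation in complete medium, adding 200–300 µM only if it dissolves.
3. Match the vehicle control to the highest solvent level.
4. Confirm that day-six responses straddle 50%, and use the fitted midpoint for the microscopy exposure.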